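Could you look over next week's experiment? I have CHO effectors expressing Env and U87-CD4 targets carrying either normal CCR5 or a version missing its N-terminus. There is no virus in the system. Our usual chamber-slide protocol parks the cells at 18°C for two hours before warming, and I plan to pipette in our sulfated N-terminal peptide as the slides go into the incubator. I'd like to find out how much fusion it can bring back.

Make two changes. First, put the peptide in when you combine the cells, starting at 200 μM. Env seems to need hours to engage the shortened receptor, and that clock starts only once peptide binds. Second, park those slides as warm as they tolerate without fusing, probably 27°C, because 18°C suits only your normal CCR5 reference. After two hours, transfer them, peptide included, to 37°C for another two. This hasn't been established across many Envs, so keep one slide on your original schedule to see what you gain.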